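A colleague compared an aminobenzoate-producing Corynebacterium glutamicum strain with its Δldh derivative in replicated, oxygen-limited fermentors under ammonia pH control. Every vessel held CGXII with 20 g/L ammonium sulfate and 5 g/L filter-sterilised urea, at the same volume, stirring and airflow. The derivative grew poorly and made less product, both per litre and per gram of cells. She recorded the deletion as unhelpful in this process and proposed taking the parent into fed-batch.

Her decision is sound. Poor Δldh growth can mislead when oxygen-limited, ammonia-controlled cultures run in CGXII without urea. In that setting, adding urea may restore growth and reveal the better producer.

Her vessels already contained the standard 5 g/L, so its omission cannot explain the deficit, and there is no reason to repeat the comparison with a urea supplement. Product per biomass gives no grounds for keeping the derivative either. She should report the growth cost under these conditions and proceed to fed-batch with the parent as planned.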